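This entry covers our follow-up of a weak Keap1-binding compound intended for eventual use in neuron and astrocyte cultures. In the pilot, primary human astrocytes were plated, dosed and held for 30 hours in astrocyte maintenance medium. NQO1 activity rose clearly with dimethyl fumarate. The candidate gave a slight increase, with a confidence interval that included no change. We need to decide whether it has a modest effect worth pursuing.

The cells stayed in maintenance medium throughout. A hidden Nrf2 ceiling is a concern when astrocytes move into neuronal medium based on Advanced DMEM/F12, which can lift basal activity until Keap1-directed compounds add nothing. No such transfer occurred here, and the positive control shows that there is room to respond. Proceed with an ordinary, adequately sized experiment.

1. Keep the medium and exposure time, because both already support induction.
2. Define the smallest increase worth pursuing, and calculate replicate numbers from that increase and the pilot variance. More replicates help here because the limitation is precision.
3. Run a concentration series in independent cultures, with vehicle and 40 µM dimethyl fumarate on every plate. The series shows whether the pilot dose was too low, and the control verifies each run.
4. Check viability and assay linearity, since cell loss or an out-of-range signal can distort the curve.
5. Divide protein-normalised activity in treated wells by that in matched vehicle wells, and report the ratio with its confidence interval. It can be read at face value for this medium.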